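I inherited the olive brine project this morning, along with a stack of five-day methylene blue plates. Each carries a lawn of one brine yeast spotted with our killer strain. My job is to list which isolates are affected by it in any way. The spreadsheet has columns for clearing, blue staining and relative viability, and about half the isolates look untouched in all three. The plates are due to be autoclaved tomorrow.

I need to save those plates. All three columns measure harm, so they could all miss living cells that elongate and form a late white halo. I will repeat the spots alongside a toxin-cured derivative and look for raised rings every other day for two weeks. That schedule is untested, so I will check it against a known halo-forming pair if possible. Ring or no ring, I will compare elongated-to-normal cell ratios beside both spots and in distant lawn. An excess only beside the killer puts an isolate on my list, however well it survives.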